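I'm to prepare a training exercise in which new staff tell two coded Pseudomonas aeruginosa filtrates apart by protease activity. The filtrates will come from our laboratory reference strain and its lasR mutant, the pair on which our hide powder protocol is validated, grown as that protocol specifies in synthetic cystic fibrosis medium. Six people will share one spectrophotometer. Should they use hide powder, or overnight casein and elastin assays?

A broad digestion signal is being used to detect the loss of one set of enzymes, which can fail if others take up the work. That may be why some clinical lasR mutants look normal on hide despite degrading casein and elastin poorly.

For the loss to be hidden, though, the mutant has to retain near-parental activity on hide, and this depends on the strain background. The trap lies in extending a reference pair's success to other isolates. My only samples are the reference pair itself, under the very conditions in which hide separates them.

The overnight assays would just give the same answer with more work. We'll use hide powder with the usual blanks and density matching, and identify the weaker filtrate as the mutant's.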